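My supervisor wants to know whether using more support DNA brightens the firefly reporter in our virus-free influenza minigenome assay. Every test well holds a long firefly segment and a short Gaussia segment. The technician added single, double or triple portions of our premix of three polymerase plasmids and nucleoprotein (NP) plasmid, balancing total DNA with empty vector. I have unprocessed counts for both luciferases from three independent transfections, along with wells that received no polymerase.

Before averaging, I should consider what was actually increased. Adding polymerase while leaving NP behind can depress expression, with the long reporter suffering most, and a normalised ratio can disguise that loss as relief from competition. Here the technician used a premix, so NP rose in step with polymerase at every dose. The question also concerns brightness, for which I have the direct measurement.

I can treat this as a normal dose series. Within each transfection I will subtract the no-polymerase background, average the replicate wells, and divide firefly at each dose by firefly at the single portion. I will do the same for Gaussia and plot the two separately, showing all three transfections.

If firefly rises consistently beyond the replicate scatter, the answer is yes, and I will recommend the smallest dose that gives the signal we need. If it stays flat or drops, I will report that more premix does not help over this range. Nothing here calls for separate polymerase and NP titrations before I send the answer.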